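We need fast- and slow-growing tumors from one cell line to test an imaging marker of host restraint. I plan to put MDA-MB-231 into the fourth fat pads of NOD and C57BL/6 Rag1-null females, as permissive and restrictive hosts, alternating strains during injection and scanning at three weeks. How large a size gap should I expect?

Cells losing viability during the session won't favor either strain, since you are alternating them.

However, you are treating "restrictive" as a property of an animal, when it may describe only one of its tissues. Move a graft and the contrast between hosts can vanish. These strains differ for this line subcutaneously, but in the fat pad you may see no detectable gap. A good marker could then look useless because it had nothing to distinguish.

That doesn't make the flank universally more sensitive. The effect of deleting host integrin α11 can be detectable only in mammary tumors, although that evidence is slim.

The site that exposes a host effect depends on the effect, so pilot both before reserving the scanner. Randomize age-matched females of each strain to flank or fat pad, at 2.5 million cells in 100 µL of phosphate-buffered saline. Estimate each site's strain ratio around day 21. The flank should give the clearer gap. Image wherever it is confirmed, and record any lack of difference as specific to its site.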